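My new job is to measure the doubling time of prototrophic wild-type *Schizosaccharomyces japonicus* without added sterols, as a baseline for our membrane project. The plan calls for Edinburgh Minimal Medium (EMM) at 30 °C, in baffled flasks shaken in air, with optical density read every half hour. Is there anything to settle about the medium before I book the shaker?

When would I distrust EMM for this yeast? That would be when oxygen is excluded. It can grow anaerobically without sterol supplements, but some laboratories get that growth in EMM and others don't, and nobody knows why. For such work I would first test EMM here, after an anaerobic preculture in it, with supplemented yeast extract medium in reserve.

My flasks will be shaking in air, though, and the disagreement doesn't touch aerobic cultures. I'll make ordinary EMM, grow an overnight starter, and take the doubling time from the exponential part of replicate curves.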